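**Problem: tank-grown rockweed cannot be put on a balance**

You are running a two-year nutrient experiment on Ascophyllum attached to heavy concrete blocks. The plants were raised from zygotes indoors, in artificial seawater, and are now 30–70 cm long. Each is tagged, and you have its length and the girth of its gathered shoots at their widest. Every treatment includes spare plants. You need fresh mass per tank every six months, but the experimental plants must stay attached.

**Diagnosis**

You need a calibration that converts dimensions to mass. The standard predictor, length times maximum circumference squared, is the most precise choice provided that the shoots can be gathered into a clean bundle at every visit.

That condition fails on shores where mussels settle in the canopy. Trapped shells add girth, and separating shoots tied by byssus threads breaks the plants being followed. There, you would accept a weaker fit and measure circumference 2–3 cm above the holdfast.

Your plants grew from zygotes in artificial seawater, so mussels have had no way in. Keep using maximum circumference.

**Remedy**

1. Count all shoots arising from one holdfast as one plant.
2. Measure length, L, from the holdfast to the longest tip.
3. Gather the shoots gently and measure their maximum circumference, C. Use the same tape tension each time, since a 10% girth error shifts estimated mass by about 20%.
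4. Measure spare plants identically, covering all treatments and the full size range. Then cut, rinse, blot and weigh them to obtain fresh mass, B.
5. Fit ln(B) = a + b ln(L × C²). Inspect the residuals, and test whether slopes differ among treatments before pooling them.
6. Predict each tagged plant's mass as exp(a + b ln(L × C²) + s²/2), where s² is the residual variance of the fit. The last term corrects the bias from back-transforming logarithms.
7. Add the predictions for each tank, and repeat the measurements every six months.

**Confirming the fix**

Measure several plants twice to see how closely the readings agree, and check predictions against a few weighed spares left out of the fit. If the tagged plants outgrow the calibrated range, extend it with larger spares.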